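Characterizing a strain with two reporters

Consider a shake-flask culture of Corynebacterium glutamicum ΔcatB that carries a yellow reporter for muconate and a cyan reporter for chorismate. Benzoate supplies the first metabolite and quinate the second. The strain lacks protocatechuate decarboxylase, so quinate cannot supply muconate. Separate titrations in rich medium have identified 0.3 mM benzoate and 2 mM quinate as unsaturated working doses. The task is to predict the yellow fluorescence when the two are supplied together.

The expected order is no addition ≈ quinate < benzoate < benzoate plus quinate. Adding up the separate responses underestimates the last term, because a pathway map traces carbon but omits effects on uptake, regulation and physiology. Here, even 0.1 mM quinate can amplify a signal that it cannot initiate.

The size of the increase must be measured, since the evidence is confined to this pair and host in rich medium. Grow replicate flasks under all four conditions, record both colors per cell, and evaluate the yellow means:

E = (F_AB − F_B)/(F_A − F_none)

A denotes benzoate and B denotes quinate. The numerator is the benzoate response with quinate present, and the denominator is that response without it. Independence gives 1.

When E exceeds 1 beyond replicate variation, reduce quinate progressively and retest without the cyan reporter. Then repeat the four conditions in a qsuB deletion. Losing this entry to the protocatechuate branch abolishes the enhancement while largely preserving the response to benzoate alone. Both sensors then need fresh calibration. Whether brighter cells make more muconate remains a question for HPLC or LC-MS.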